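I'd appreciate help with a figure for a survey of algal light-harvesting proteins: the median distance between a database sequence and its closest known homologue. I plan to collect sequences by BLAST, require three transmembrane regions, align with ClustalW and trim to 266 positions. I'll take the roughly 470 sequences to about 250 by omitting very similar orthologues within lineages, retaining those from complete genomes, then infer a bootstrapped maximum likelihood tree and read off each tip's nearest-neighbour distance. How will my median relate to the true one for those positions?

The step that matters most looks like housekeeping: going from 470 sequences to 250. It makes the tree manageable, but it also selectively removes the short distances you want to measure. An omitted sequence loses its own small value, and the relative you keep loses its closest partner, so it gets matched to something more remote. Two orthologues differing at 2% of positions might become one tip whose nearest neighbour is a paralogue differing at 30%.

This affects enough sequences to move the median. About 220 are dropped for having a very similar relative, and their retained partners also had close neighbours. With just 16 or so such partners, more than half of the original 470 would have short distances. The true median therefore probably lies among the very similar pairs, while yours will reflect divergence between paralogues or lineages. Preferring complete genomes changes which representative survives without restoring those distances.

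Sparser sampling could also alter the branching pattern, but mainly at deep, weakly supported nodes, which have little bearing on nearest-neighbour distances. The three-helix requirement could exclude close homologues that are fragments or have poorly predicted helices. That would tend to lengthen the surviving sequences' distances too, though probably much less than deliberate thinning. Trimming is no discrepancy in itself, since you define the quantity on those 266 positions.

Your median will overestimate the true one, probably substantially and possibly severalfold, and bootstrapping will not reveal the bias. Align all 470 or so sequences, removing only duplicate records of the same gene, and take each one's minimum distance over the same positions, either from a full tree or from pairwise maximum likelihood distances. Report that as the median for the three-helix sequences you retrieved, and keep the 250-sequence tree for display.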